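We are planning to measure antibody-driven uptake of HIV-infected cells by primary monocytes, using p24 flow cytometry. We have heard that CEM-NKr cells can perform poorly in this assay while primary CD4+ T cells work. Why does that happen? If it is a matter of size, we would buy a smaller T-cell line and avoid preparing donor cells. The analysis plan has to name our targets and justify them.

**Rationale.** The cause is unknown. CEM-NKr cells might be too large to engulf, but this has not been demonstrated. Differences in surface properties, or in the release of virions and fragments, could also explain it. A small diameter therefore gives no assurance that another line will work, and a poor choice would make active antibodies appear inactive.

**Verification.** The contrast is not seen in every laboratory, so infected CEM-NKr and primary CD4+ T cells will be tested in parallel on one batch of monocytes. Both will be run with a known active antibody, a matched irrelevant antibody and no antibody, for three hours at three monocytes per target.

**Endpoint.** The p24 threshold will come from the no-antibody condition. Specific phagocytosis will be the percentage of labeled monocytes above it with test antibody, less the percentage with irrelevant antibody.

**Decision.** We will not buy a line on the basis of size. CEM-NKr will be adopted if it clearly beats background in our hands. Otherwise, or if the comparison proves impractical, the study's targets will be primary CD4+ T cells.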